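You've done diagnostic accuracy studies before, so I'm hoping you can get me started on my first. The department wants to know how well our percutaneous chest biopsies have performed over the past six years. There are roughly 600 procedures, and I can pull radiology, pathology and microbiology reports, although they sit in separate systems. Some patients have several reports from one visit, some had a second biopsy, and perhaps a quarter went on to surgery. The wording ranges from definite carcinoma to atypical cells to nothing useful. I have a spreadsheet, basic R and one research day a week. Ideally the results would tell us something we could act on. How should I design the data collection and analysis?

Build one row per procedure, linking separate report tables in R by patient ID and date. Record lesion size, needle, operator, cores and complications, and flag repeats. Keep each specimen's result separate. Get audit approval, then pilot 30 cases.

Predefine results as malignant, suspicious, atypical, specific benign, nonspecific benign or nondiagnostic. Establish final diagnoses from surgery, further biopsy, cultures or two years' follow-up, because surgery alone biases accuracy. Keep unresolved cases visible, and have a colleague recode 10%.

Using each lesion's first biopsy, report diagnostic yield (malignant or specific benign, over all attempts), sensitivity and specificity with confidence intervals, following STARD. Count malignant and suspicious in any specimen as positive, retain nondiagnostic results, and test the alternatives.

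Your most actionable result will probably be the cancer rate after each inconclusive category, which shows who needs prompt rebiopsy. Aspirate cell blocks can catch lung cancers that cores miss, so where both were sent, calculate the share of confirmed cancers found only by cell block to judge routine use.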